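Flow cytometry is meant to count the receptors on a cell. Yet the immune receptor Siglec-1 grips sugars on its own cell's surface, and these hide it from antibody 7-239. Removing the sugars brightens the staining as though more receptor had appeared, while a second antibody, 7D2, registers little change.

A lipid overlay is meant to reveal which lipids on a membrane a protein recognises. If blocking protein goes on first, true signals can fade, possibly because it lies over the lipid head groups. In both methods, the target is present, but the reading depends on what else got there first.

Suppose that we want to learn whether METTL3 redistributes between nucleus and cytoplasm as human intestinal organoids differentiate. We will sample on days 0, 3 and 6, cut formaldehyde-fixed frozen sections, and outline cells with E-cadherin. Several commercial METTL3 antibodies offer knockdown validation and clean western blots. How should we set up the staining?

This plan also equates binding with amount, across places where the target has different neighbours. METTL3 stands where the receptor and lipid stood, and its partners may act as the sugars or blocker. An obscured cytoplasmic pool would make the protein look steadily nuclear, or merely declining, while it moved. Knockdown cannot expose this, because it tests only the signal that is seen.

No obstruction has been identified for METTL3, and no unmasking treatment is established, so the remedy to borrow is the second antibody. Abcam ab195352 stains nuclei but largely misses cytoplasmic METTL3, although it detects both pools on blots. Choose Proteintech 15073-1-AP, which stains both. Organoid sections need their own validation, so titrate against depleted material, compare with tag staining of tagged METTL3 under the same fixation, and blot fractions from each day. Calculate ratios once cytoplasmic detection is confirmed and the two methods agree in direction.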